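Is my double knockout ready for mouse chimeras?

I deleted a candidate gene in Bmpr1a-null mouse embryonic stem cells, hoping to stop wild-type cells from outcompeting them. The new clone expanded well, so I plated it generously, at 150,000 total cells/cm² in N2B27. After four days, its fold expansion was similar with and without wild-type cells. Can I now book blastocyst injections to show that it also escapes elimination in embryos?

Hold the booking, because crowding alone could explain that escape. Losers die when extracellular L-proline dampens the stress response they depend on, and dense wells probably use it up.

Retest the double knockout beside the original mutant at 10,000, 20,000 and 40,000 total cells/cm², including equally dense monocultures. Change the medium daily, keeping its volume constant and proline around 0.2 mM. Labs report mixed outcomes on density, so use the original mutant as your check. Proceed if your clone persists where that mutant is eliminated and monocultures grow well.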